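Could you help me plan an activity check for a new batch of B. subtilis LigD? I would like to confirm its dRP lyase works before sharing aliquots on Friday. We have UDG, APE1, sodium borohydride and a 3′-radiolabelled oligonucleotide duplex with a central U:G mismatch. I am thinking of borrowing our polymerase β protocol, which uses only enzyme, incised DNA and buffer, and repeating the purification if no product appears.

That protocol would have you discard a good batch. Polymerase β can act on an unfilled gap, whereas your LigD shows no dRP release from a UDG/APE1 gap until it can insert the missing nucleotide. It needs metal and nucleotide for that insertion, even though the lyase step does not.

First, incise the duplex with UDG and APE1. Make a mix giving 0.53 nM DNA, 0.64 mM MnCl₂ and 10 µM CTP. You can use dCTP instead, but CTP yields more release and encourages sealing. Do not swap in dideoxy-CTP to prevent ligation, because it goes in poorly and you will get little product.

Split the mix, add LigD at 57 nM to one half, and hold both at 30°C for 30 minutes. Finish on ice with freshly made NaBH₄ at 100 mM, then separate by urea-PAGE.

Score the unsealed strand lacking dRP together with any full-length DNA beyond that in the enzyme-free half. Conversion will be incomplete, so if you see around half to two-thirds, hand out the aliquots.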